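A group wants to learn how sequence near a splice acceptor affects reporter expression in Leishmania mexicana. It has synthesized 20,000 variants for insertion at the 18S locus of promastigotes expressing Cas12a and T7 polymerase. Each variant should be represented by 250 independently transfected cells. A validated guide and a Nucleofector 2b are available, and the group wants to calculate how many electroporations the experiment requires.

Every founder must receive DNA, survive and integrate it, so delivery and cutting gains multiply. Yield equals cuvettes × cells per cuvette × efficiency. With Cas12a, homemade Tb-BSF gives roughly 0.05%, whereas the Lonza Basic Parasite Nucleofector kit gives about 1%. Five million founders therefore require about 1,000 routine cuvettes of 10⁷ cells, or five kit cuvettes of 10⁸. Use the latter, each holding 10 µg of donor and 10 µg of crRNA template in 120 µL total, pulsed with X-001. These rates come from one laboratory, so verify yours by limiting dilution.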